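Wound an excised cochlea under a two-photon microscope, and it may brighten for about a minute, even with no calcium indicator present. Shrinking cells probably alter the tissue's optics. Because real calcium responses last about as long and yield to the same blocker, the brightening can be counted as calcium.

A detector pools all the light in its window, and an unwanted contribution is hardest to spot when it behaves like the wanted one.

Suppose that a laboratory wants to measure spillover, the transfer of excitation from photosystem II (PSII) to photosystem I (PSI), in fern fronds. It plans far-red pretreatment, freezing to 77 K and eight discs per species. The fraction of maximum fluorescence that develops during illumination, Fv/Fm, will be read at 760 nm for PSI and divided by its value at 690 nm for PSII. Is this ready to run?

Once again, a rise in brightness is assigned to one source in tissue that offers two. Spillover corresponds to the calcium response, and PSII's own emission, which rises in step with it, to the tissue's brightening. Any overlap will exaggerate transfer. A microscopist can leave out the indicator, but a frond comes with both photosystems, so the background must be estimated.

In flowering plants, PSII emission trails on past the PSI band. Fv/Fm is therefore lowest, and PSI detection cleanest, near 750 nm. Ferns may well be similar, but need their own pilot. Measure Fv/Fm at 690 nm and in 10 nm steps from 730 to 780 nm, and put the PSI channel wherever it bottoms out. Record the maximum fluorescence spectrum too, and use it to fit those values as PSI plus a smooth PSII tail, giving the share still to be removed.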